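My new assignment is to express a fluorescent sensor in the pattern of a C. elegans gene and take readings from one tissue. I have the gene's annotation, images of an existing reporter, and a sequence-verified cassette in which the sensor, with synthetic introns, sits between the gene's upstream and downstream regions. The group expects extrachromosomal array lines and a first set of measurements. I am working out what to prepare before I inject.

I should supply the gene's native introns as co-injected PCR fragments, unless its flanks are already known to give the pattern. Replacing the coding region threw those introns away, along with any tissue-specific elements inside them. The case to remember is glb-12, whose flanks drive somatic gonad expression only with native introns present. Synthetic introns are no replacement, so a correct sequence and a visible marker could still leave me with nothing to measure.

I will begin by finding out what the existing reporter contained. If it used only these flanks and labeled my tissue, I can skip the fragments. If it contained the whole genomic gene, I cannot assume that the flanks suffice.

Next I will amplify the introns from genomic DNA as short products and purify them, letting close neighbors share a product. For an untested gene, I want all of them. For glb-12, that means three products, covering the first intron, the second and third together, and the fourth.

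My mix will hold the sensor at 50 ng/µL, every fragment at 2–6 ng/µL, and myo-2p::mCherry at 2.5 ng/µL. The fragments count toward total DNA if I add carrier. Any later rescue or enzyme construct with these flanks and no native introns goes in at 25 ng/µL, also with fragments.

Then I will image at least ten animals from several lines, beside a full genomic reporter and lines made without fragments. Only the target tissue counts, and because arrays are mosaic, I will take readings only where its expression is clear.

I need that comparison because the support comes from one gene's regulatory regions, with no measured effect size. The pieces presumably work by joining into one array, but that is unproven. I will use a linear cassette, as that is the form known to work. If we later want a single-copy insertion, I will have to build the introns into it.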